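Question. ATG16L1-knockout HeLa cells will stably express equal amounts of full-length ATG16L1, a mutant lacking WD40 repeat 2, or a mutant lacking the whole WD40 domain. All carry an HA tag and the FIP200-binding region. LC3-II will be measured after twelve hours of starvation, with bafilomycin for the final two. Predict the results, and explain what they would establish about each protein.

Model answer. One construct retains an incomplete version of a structure that another lacks altogether. Deletion size need not predict severity, because retained regions can hold back the remainder. Talin, a self-folding adhesion protein, can bind more partner after losing a binding domain, possibly because hidden sites become available.

Here the likely hindrance is the broken propeller. The repeat 2 mutant should resemble the knockout, while the other two should make LC3-II. One might wrongly infer that repeat 2 is essential, or that the domainless protein is normal.

Single-repeat deletion can essentially abolish canonical lipidation and prevent FIP200 binding despite the retained site; misfolding and steric interference are unproven explanations. Whole-domain deletion is milder, but can shift the starvation response from about one hour to six and suppress basal turnover, both invisible at this endpoint. Since other labs see little harm from removing the domain, these predictions need checking. I would co-immunoprecipitate FIP200 and measure flux at 0, 1, 3, 6 and 12 hours. For basal turnover, I would label with azidohomoalanine for 18 hours, chase for two, and compare retained label in untreated lines 12 hours later.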